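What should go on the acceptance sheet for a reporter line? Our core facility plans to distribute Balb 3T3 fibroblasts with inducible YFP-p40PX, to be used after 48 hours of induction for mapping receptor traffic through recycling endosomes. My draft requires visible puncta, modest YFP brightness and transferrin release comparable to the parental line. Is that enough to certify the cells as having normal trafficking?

Your release criterion would pass cells with no central recycling compartment. Two days of p40PX eliminates it, probably by masking PI3P, and even dimmer cells lose central transferrin receptor. Require confocal images of Rab11a and transferrin after a 45-minute load. Across a few dozen cells, dim ones included, both should cluster centrally as often as in parental, YFP-only and non-binding R57Q controls. If they don't, test whether shorter or weaker induction passes the same imaging. Certify only conditions that pass, and otherwise supply probe-free cells with an EEA1 staining protocol.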